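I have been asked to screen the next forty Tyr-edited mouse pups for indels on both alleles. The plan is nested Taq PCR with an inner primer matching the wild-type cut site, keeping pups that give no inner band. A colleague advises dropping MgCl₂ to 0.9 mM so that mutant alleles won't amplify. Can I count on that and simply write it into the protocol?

I can count on it for most indels near the cut. At mouse loci, 0.8–1.0 mM suppresses those, whereas 1.5 mM can let them through and cost me real biallelic pups. A one-base insertion ten bases away can still read as wild type.

The exact concentration needs setting for my primers, because the window is tight. At 0.75 mM, even pure wild type can vanish.

I'll prepare outer products from wild type, a sequenced mutant with a one-base indel by the cut, and a 99:1 mutant to wild-type blend. Using magnesium-free buffer and fixed dNTPs, I'll give each 40–45 cycles at 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM. Labs get differing results, and hotter annealing sometimes does the job alone, so I'll also run a gradient in our regular mix that includes Tm +4 °C.

What goes into the protocol is the condition that consistently shows the blend and blanks the mutant. Those controls will accompany all forty pups, and I'll sequence every pup lacking an inner band.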